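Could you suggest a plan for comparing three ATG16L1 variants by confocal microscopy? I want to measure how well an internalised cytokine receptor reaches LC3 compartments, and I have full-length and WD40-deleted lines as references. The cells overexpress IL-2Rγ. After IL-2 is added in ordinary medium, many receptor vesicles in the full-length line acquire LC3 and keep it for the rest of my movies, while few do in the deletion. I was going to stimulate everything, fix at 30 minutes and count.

Go ahead with IL-2 alone. Bafilomycin A1 pretreatment is useful when overlap is barely visible, as with IL-10RB, whose encounters with LC3 are probably brief. Your IL-2Rγ vesicles retain LC3 and your references already differ without any drug, so there is no hidden signal to rescue.

Fix at 30 minutes as planned. In each cell, divide LC3-positive receptor vesicles by all receptor vesicles, and report the total alongside. Confirm that the references still separate in fixed samples, then express each variant as (variant − deletion)/(full-length − deletion).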